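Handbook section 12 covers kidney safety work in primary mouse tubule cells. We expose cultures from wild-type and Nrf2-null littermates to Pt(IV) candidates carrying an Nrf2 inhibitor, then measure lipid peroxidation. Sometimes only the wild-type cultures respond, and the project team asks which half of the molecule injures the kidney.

The customary answer blames the inhibitor, since the injury vanishes with its target. However, Nrf2 loss may also slow the reduction that liberates both halves, leaving null cells underdosed.

1. Give both genotypes vehicle, candidate, cisplatin, inhibitor, and cisplatin plus inhibitor at matched doses. Cisplatin needs no reduction, so if it works where the candidate fails, suspect uptake or activation.
2. Record baselines, an RSL3 response and glutathione as context. A high baseline can accompany slow activation, RSL3 only excludes a ceiling, and protein cysteines may reduce the candidate whatever the glutathione level.
3. Base the decision on uptake and release in each genotype at several times. Measure total cellular platinum, then intact candidate and liberated inhibitor by LC-MS, because total platinum also counts unactivated drug.
4. Accept target dependence if both measures match and the assay has headroom. Lower release at similar uptake indicates impaired activation, so platinum remains a suspect.

Laboratories disagree about what Pt(IV) reduction requires, so repeat step 3 for each new candidate.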